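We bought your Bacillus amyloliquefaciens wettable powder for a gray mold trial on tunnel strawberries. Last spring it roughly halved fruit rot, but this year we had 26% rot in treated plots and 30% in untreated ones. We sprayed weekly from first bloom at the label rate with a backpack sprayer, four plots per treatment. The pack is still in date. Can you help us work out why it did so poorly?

My first suspect is heavier disease pressure or poorer timing this year, though the rot figures alone can't confirm that. Bacillus protects the flowers it lands on, so weekly sprays miss many new blooms, and cool, humid weather favors Botrytis while slowing the bacterium. Compare the two seasons' untreated rot and tunnel records. If this year was worse, spray every three to five days at peak bloom if the label allows, vent early, and remove infected debris.

Next, check what changed in application. A denser canopy or worn nozzle reduces flower coverage, which water-sensitive paper will reveal. Copper or sanitizer in the tank can also harm the product. Use a clean sprayer, mix fresh and keep it agitated.

The powder itself could have deteriorated despite its date, especially if it was opened last spring or stored warm or damp. This is the quickest cause to test. Plate dilutions of the powder and nozzle output on nutrient agar for one to two days at 30 °C. A powder count well below the label means replacing the pack, while a shortfall only at the nozzle implicates mixing or water. Please send us the lot number and counts.

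For the next trial, include a fresh pack and a standard fungicide, with six replicates if possible. Under sustained high pressure, alternate the product with a registered botryticide.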